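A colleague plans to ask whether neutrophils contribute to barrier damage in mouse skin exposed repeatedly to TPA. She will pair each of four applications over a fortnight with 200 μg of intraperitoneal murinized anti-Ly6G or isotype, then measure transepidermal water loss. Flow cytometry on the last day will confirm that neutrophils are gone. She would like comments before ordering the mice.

The depletion should be practically complete, but her check will overlook a second effect. Under these conditions the murinized antibody also increases the number of monocytes in blood. Nobody can assume that this alters water loss, and epidermal thickening in this model is unaffected by either the murinized or the rat antibody. Still, her design cannot separate the two cellular changes.

She should add a bleed one day after each dose and spike the final skin digests with counting beads. Neutrophils, identified independently of Ly6G, and monocytes should both be expressed as absolute numbers against TPA-treated isotype mice. The skin monocyte percentage will rise, which by itself does not show that more cells are present.

Higher monocyte numbers in either sample call for a repeat using rat 1A8, with the same dose and timing and a rat isotype. She must confirm that monocytes stay level and that skin remains substantially depleted on the last day. Because this antibody leaves some neutrophils, she should read both experiments together. Agreement argues against a monocyte explanation, while disagreement requires an independent approach.

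I recommend approval with the added counts and enough mice reserved for the repeat.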